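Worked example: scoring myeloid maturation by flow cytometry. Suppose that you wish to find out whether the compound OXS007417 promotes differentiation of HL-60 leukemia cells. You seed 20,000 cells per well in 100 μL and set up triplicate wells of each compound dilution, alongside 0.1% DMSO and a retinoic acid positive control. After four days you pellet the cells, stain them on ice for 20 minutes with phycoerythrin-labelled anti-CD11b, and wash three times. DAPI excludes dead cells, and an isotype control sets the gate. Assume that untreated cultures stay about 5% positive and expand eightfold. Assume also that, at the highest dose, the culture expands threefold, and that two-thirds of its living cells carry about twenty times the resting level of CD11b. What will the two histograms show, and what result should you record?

Each well starts with 20,000 cells. After four days the control holds about 160,000 and the highest dose about 60,000, of which roughly 40,000 are strongly CD11b-positive if most are alive.

Since the compound restrains growth, it could in principle enrich existing positive cells without inducing any. However, only about 1,000 were positive at seeding. They would have to multiply fortyfold, against eightfold for the untreated culture, so selection is not a credible explanation. Meanwhile the control reaches about 1.6 million cells per mL, which is crowded, but its stated 5% positivity shows that this does not appreciably induce the marker.

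At harvest, the cells experience centrifugation, chilling and washing. Maturing myeloid cells can move stored CD11b to the surface when disturbed, but ice largely halts both that traffic and antibody internalization, and differentiation does not reverse during a brief stain. They may also become more autofluorescent and bind more antibody through Fc receptors. This would have to approach the twentyfold specific signal to obscure the result, which is unlikely, and the isotype control on treated cells would reveal it. DAPI removes the dead cells that are most prone to nonspecific staining.

The DMSO histogram should therefore show one low-fluorescence peak, with about 5% of events beyond the gate. The treated histogram should be bimodal, with about a third of live cells near the resting position and two-thirds in a peak roughly 1.3 log units brighter, less if background contributes much to the resting signal. The result to record is about 67% CD11b-positive live cells against 5% in the control, alongside threefold against eightfold expansion. This supports myeloid differentiation with reduced growth, although CD11b alone does not establish terminal maturation.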